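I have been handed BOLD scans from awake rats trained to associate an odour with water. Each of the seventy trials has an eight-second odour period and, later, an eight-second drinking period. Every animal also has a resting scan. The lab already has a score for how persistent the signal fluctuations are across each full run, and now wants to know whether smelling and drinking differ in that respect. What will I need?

Ordinarily I would join each phase's pieces, run detrended fluctuation analysis and compare with the full run, but joining itself generally raises the exponent, towards that of segmented rest. I would be crediting the odour with my own processing.

So I need rest cut into eight-second pieces, shuffled and joined to equal length. I will fit log fluctuation against log window size over shared small scales, then compare odour, drinking and segmented rest within each region, since averaging hides differences. The rise is uncertain in rats, so I will measure it too.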